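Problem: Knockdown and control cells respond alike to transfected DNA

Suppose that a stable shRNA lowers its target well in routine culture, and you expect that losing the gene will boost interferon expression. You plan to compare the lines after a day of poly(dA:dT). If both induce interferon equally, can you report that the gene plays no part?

Reporting no role could mistake a lapsed knockdown for an irrelevant gene. Silenced FGFR1 mRNA returns partly in tamoxifen-resistant T47D, and fully in tamoxifen-resistant MCF7, after 24 hours of transfected poly(dA:dT), with no shift in controls. This is unproven for other targets, so begin by checking yours.

Using the RNA harvested for the interferon readout, quantify the target in control and knockdown cells, both mock-treated and stimulated. If depletion is equally deep after stimulation, interpret the comparison normally. If the target has climbed back toward control levels, mark the negative result inconclusive.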